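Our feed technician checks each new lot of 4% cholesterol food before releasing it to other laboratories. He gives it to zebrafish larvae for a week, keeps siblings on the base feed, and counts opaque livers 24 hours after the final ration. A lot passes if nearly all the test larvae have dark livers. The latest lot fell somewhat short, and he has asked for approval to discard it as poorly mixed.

Counting a day after feeding is convenient, but it can fail a sound lot, because about a quarter of responding larvae may not have darkened yet. Opacity generally needs two days of fasting to become consistent.

Before discarding anything, repeat the test with both groups held in clean, food-free water for 48 hours. Use fixed imaging settings and require the base-feed siblings to remain clear. As this interval is not widely validated, follow larvae given a trusted lot at 0, 24 and 48 hours before writing it into the release criteria.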